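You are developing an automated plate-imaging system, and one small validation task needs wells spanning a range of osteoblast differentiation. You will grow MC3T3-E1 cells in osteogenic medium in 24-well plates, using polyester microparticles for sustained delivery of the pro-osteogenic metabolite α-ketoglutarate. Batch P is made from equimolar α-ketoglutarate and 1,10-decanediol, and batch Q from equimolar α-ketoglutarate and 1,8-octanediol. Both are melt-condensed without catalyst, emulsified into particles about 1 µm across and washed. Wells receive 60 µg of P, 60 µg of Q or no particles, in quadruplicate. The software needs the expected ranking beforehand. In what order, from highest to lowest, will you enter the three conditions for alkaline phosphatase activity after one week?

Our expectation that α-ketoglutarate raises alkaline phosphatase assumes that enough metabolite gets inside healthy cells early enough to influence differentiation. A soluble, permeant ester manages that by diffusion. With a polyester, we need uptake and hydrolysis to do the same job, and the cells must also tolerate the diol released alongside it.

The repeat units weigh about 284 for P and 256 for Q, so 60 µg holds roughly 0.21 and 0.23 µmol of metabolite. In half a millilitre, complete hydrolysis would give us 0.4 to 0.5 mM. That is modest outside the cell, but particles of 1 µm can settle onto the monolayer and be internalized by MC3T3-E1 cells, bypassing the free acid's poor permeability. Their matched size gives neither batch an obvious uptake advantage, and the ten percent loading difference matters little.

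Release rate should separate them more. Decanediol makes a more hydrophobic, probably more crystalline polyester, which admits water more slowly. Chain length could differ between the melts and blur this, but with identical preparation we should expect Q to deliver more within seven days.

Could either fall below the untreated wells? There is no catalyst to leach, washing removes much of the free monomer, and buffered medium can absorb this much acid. Once a particle is engulfed, however, its ester bonds break within a tiny compartment, releasing diol and oligomers right beside the cell's membranes. Does our 0.4 mM figure limit that exposure? It does not, because it averages over the whole well, and washing cannot remove diol that is still built into the polymer. The longer, more lipophilic decanediol should disturb those membranes more, so P could cost the cells more than its metabolite gives them.

This makes a fall below the control possible, without telling us that it will occur. The direction is something only trying these polymers could settle. On the limited experimental evidence available, decanediol particles tend to inhibit alkaline phosphatase strongly in pre-osteoblasts, while octanediol particles at around this dose increase it. How much of the inhibition comes from the diol itself remains uncertain.

We enter Q highest, then no particles, then P, treating suppression by P as the likely outcome. A plate-reader assay of the enzyme in matching wells at day seven will show whether our batches follow that pattern.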